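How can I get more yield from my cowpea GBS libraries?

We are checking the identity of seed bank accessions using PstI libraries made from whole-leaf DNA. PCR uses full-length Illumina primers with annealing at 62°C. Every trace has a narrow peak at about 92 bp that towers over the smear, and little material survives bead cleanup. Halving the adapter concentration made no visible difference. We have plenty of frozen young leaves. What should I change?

First find out which template makes that peak, because the remedy depends on it. Carry water, lambda DNA and cowpea total, nuclear, chloroplast and mitochondrial DNA through the same protocol. A peak in water or lambda implicates reagents. A peak only in total and mitochondrial DNA implicates mitochondria. Keep the chloroplast reaction separate, since abundance alone proves nothing.

It is tempting to call anything this short a dimer. However, in common bean PstI libraries, a dominant product near 90 bp most likely depends on mitochondrial DNA. The long primers apparently pair partially with it, making an amplicon that needs no ligated adapters. Reducing adapter would not stop that, and beads only act after it has competed with your library.

If the controls point to mitochondria, proceed as follows.

1. Grind frozen young leaf and suspend it in 100 mM Tris-HCl at pH 8, 50 mM NaCl, 0.5% Triton X-100 and 1% beta-mercaptoethanol. This dissolves organelle membranes. Centrifuge for 10 minutes at 200 g, pour off the released organelle DNA and extract the pelleted nuclei.

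2. Digest and ligate as before, then switch to two-step PCR to weaken partial matches. Use 95°C for 2 minutes, about 24 cycles of 95°C for 20 seconds and 72°C for 20 seconds, and a final 5 minutes at 72°C. Your primers must be long enough to anneal at 72°C. Adjust the cycle number to get enough product without skewing toward small fragments.

3. Run a trace now, since size selection would conceal a failure. The peak should recede while the smear remains.

4. Pool the libraries and gel-select roughly 200 to 500 bp.

The evidence covers only common bean and one library design, so your cowpea controls matter. The product's structure is unknown, mispriming is inferred, and the separate contributions of detergent and temperature are unmeasured. A peak around 125 to 130 bp would still suggest adapter dimer.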